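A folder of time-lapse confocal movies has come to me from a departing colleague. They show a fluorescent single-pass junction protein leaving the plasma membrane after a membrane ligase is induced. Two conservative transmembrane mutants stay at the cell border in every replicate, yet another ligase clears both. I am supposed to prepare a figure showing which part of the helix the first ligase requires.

I must first image a version with the entire hydrophobic stretch swapped for as many valines, sparing its anchors, juxtamembrane regions and tail lysines. Provided it starts at normal surface levels, clearance like wild type would show that the swapped side chains are unnecessary, while persistence would support a sequence requirement. The existing movies cannot decide this, because even a gentle, ligase-specific mutation can create an obstacle in a helix that otherwise just permits clearance. Until then, my legend will say only that these two changes prevent removal.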